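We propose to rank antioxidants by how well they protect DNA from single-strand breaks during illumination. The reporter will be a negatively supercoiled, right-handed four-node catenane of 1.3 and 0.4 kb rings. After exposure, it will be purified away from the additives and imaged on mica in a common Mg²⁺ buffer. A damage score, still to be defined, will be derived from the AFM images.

One might fear that the antioxidants would alter adhesion, but the purification answers that.

My concern is the undefined score, which must translate loss of tension into a change of shape. Slack objects don't always spread out. If tension was counteracting another bending force, releasing it can make them fold, especially on a support that suppresses the tension's own coils.

This reporter retains few plectonemes on mica with Mg²⁺. A break probably frees the large ring to form the positive loop that its linkage encourages. A score equating openness with damage would thus rank the best protectant last.

The proposal should state that nicking makes these catenanes more clustered. Please calibrate the clustered fraction against known mixtures of intact and enzymatically nicked reporter, counting taut, bow-tie and unclassified forms too, before excluding anything as untraceable. Include unlinked plasmid controls for writhe loss, and confirm the final ranking on a gel.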